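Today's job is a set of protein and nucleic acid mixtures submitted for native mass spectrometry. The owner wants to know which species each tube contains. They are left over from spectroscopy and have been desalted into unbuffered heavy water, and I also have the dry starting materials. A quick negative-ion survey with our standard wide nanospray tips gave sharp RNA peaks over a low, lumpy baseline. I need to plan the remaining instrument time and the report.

The heavy water matters for more than the mass assignments. It can push protein anions down into the noise while RNA stays strong, so I cannot yet call any protein missing. Basic and moderately acidic proteins are both vulnerable, although extremely acidic ones may escape. The likely cause is sodium adduction dividing each signal among many peaks, which might explain my lumpy baseline. Desalting does not rule this out, and salting an H₂O sample is no substitute for changing the solvent.

First, I will remake a mixture in H₂O from the dry materials. This is the control that matters most. Alongside it I will prepare versions at roughly 10, 25, 50 and 90% D₂O, with identical concentrations and tip sizes.

Second, I will acquire positive and negative spectra from each tip, leaving the tuning alone, and repeat every condition.

Third, I will take each species' tallest peak and divide its signal-to-noise in H₂O by the value in D₂O, separately for each polarity. I will also count sodium satellites, which lie about 22/z apart, or 21/z when sodium takes the place of deuterium. Isotope broadening alone can cost around half the peak height. A far steeper fall in negative mode, accompanied by more satellites, indicates suppression by the solvent.

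Fourth, I will return to the submitted tubes with tips of about 1 µm. I can also add ammonium acetate or apply in-source activation, at around 100 V as the instrument requires, watching for dissociation of complexes. I expect to regain only part of the signal.

The report will draw on both solvents and both polarities. Amounts must come from something independent, such as quantitative NMR, since H₂O spectra can underrepresent RNA. The evidence for this behavior is narrow and the mechanism is unsettled, so my ratios will serve for diagnosis only.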